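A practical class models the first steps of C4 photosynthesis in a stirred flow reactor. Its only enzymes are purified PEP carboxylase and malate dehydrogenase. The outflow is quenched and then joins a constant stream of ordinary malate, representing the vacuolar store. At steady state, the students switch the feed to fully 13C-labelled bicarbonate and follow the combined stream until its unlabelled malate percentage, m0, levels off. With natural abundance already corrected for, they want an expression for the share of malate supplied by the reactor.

At a plateau, labelled percentage equals A + S, where A is active malate and S is other malate that has slowly acquired label. In leaves, S can be substantial, so A is estimated as 100 minus the intercept of malate m0 regressed on aspartate m0 over 0–20 s. Leaf evidence is mixed, so compare both estimates there.

Here, two purified enzymes feed one mixed pool, and the remaining malate arrives after quenching and cannot label. Thus S = 0, giving the usual **A = 100 − plateau m0**.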